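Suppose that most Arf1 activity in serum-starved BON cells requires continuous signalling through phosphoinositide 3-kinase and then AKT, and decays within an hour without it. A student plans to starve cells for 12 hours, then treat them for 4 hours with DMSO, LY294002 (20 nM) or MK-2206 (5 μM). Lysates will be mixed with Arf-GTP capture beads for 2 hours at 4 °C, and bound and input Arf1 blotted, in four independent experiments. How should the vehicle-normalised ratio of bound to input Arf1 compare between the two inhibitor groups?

Let's put each dose beside its potency. LY294002 inhibits PI3K half-maximally at roughly 1 μM, and cell experiments usually need 10–50 μM, partly because it competes with millimolar ATP. We have 0.02 μM. Even ignoring that extra competition, we get 0.02/(1 + 0.02), or about 2% inhibition. Four hours will not make up the shortfall, because binding is reversible and equilibrates quickly. MK-2206 inhibits AKT at roughly tens of nanomolar in enzyme assays, so 5 μM should suppress it strongly in cells.

Now we compare times. Arf1 activity decays within one hour of losing the signal, so four hours is ample wherever the drug works. Could Arf1-GTP disappear during two hours on the beads? We would need to lose nearly all of it to hide the difference, but Arf1 has negligible intrinsic GTPase activity, and cold and effector binding limit GAP-driven hydrolysis. Modest proportional losses cancel on normalisation.

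We therefore expect the two groups to differ. With DMSO set to 1, LY294002 should remain near 1, while MK-2206 should fall well below it, perhaps to roughly 0.2–0.4, depending on the pathway-independent remainder. That would reflect underdosing, and would not show that AKT acts independently of PI3K. The student should check whether 20 nM was meant to be 20 μM, use about 20 μM, and blot phospho-AKT to confirm inhibition. At that dose, both inhibitors should lower the ratio similarly.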